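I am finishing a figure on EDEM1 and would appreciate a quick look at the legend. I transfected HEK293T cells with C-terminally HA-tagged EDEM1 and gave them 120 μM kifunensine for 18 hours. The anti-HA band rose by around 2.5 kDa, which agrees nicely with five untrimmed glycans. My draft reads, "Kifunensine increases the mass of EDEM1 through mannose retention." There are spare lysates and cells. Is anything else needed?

That agreement is weaker evidence than it looks. Extra mannose on five glycans adds 0.8–3.2 kDa, but EDEM1's slowly removed signal sequence would add about 2–4 kDa. Under conditions like yours, EDEM1 can keep running high after its N-glycans are stripped off. This is known only qualitatively for overexpressed protein, so test your own samples.

The essential experiment has four lanes: undigested control, PNGase F-digested control, digested treated lysate, and undigested treated lysate. Denature first and verify full digestion. The outer pair's separation minus the inner pair's approximates the glycan contribution.

If the inner bands match, keep your legend. Otherwise write, "Mannose retention alone does not explain the shift, and delayed signal cleavage may contribute."

To pursue that hypothesis, extract microsomes with 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes and ultracentrifuge through a sucrose cushion. Look for a larger pelleted fraction after treatment, with calnexin pelleting and calreticulin released. Check for aggregation separately using 1% Triton X-100, and confirm the retained sequence by N-terminal mass spectrometry.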